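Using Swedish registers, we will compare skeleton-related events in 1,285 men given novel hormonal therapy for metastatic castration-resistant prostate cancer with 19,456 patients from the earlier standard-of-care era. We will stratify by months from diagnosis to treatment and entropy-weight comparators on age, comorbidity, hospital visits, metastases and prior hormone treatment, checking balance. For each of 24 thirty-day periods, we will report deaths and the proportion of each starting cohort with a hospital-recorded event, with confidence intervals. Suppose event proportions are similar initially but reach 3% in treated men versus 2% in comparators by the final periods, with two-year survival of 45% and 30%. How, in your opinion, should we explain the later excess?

The denominator is the starting cohort, which still includes men who have died and can no longer have a skeletal event. Each period's proportion therefore reflects both how many men remain alive and how often those men have events. This matters little early on, when most of both cohorts are alive, but it matters greatly by two years.

Here the survival difference is large enough to account for the whole excess. Among treated men, 3% divided by the 45% surviving gives roughly 6.7% per period. Among comparators, 2% divided by 30% also gives roughly 6.7%. There are 1.5 times as many events per starting patient because 1.5 times as many are alive to have them. Entropy weighting balances baseline characteristics and does nothing to remove this later difference.

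I would explain the excess as a consequence of more treated men surviving with metastatic disease. These figures give no indication that the therapy raises skeletal risk among those alive, although they do imply a greater late need for skeletal care per man starting treatment.

Report events per man alive at the start of each period, or per person-month, alongside the present figures, and add the cumulative incidence of a first event with death as a competing risk. Similar rates among survivors would not prove that the drugs have no effect on bone, because the surviving groups are differently selected and were treated in different eras.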